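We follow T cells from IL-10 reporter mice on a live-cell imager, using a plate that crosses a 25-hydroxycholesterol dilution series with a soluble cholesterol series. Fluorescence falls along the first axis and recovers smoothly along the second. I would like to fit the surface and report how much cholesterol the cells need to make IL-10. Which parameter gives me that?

None does by itself. Cholesterol can reverse the oxysterol's repression of SREBP-2 targets, so your surface might describe how much cancels the inhibitor. Check whether that happens in mouse cells.

Lyse vehicle, oxysterol-only, cholesterol-only and rescued wells for qPCR of Ldlr, Hmgcs1, Fdft1 and Dhcr7. Compute 2^(reference Ct − target Ct) and normalise to each mouse's vehicle. Where fluorescence returns while these genes remain suppressed, cholesterol is probably bypassing the block. Where they rise together, you can neither infer a cholesterol requirement nor exclude upstream metabolites, however good the fit.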